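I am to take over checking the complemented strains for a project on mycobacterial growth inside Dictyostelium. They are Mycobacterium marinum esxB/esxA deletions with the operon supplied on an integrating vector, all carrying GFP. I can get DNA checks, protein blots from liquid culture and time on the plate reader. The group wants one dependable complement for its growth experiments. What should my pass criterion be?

I should pass or fail correct clones on their growth in amoebae, and discard none merely for lacking an EsxA band. A blot would be the quicker filter, but these complements can grow much like wild type in Dictyostelium with no EsxA showing in broth, even when the wild-type lane is obvious. Why, and how frequently, is unknown, so I can't call a blank clone either way in advance.

I'll begin with genotype, insert sequence and broth growth, and save everything that checks out.

Next come blots for EsxA and EsxB in lysates and filtrates, flanked by wild type and the deletion parent. I want long exposures in case there is a little EsxB in the lysate, though that would only hint at EsxA. All of this goes under expression in my report, with rescue written up separately.

Most of my effort belongs in the infection. Candidates, parent and wild type go side by side, and I'll make sure their starting loads are alike. The reader can't tell intracellular GFP from extracellular GFP, so I'll wash, then hold back outside growth with 5 µg/mL streptomycin and 5 U/mL penicillin. I'll collect 72 hours of readings at 25°C and compare fold changes from independent experiments.

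What if a clone lands halfway, or down with the parent? Too little expression could then be the reason. I'd go back over the construct and look at the envelope lipid PDIM by thin-layer chromatography. Normal hemolysis wouldn't reassure me, because PDIM loss barely changes it while giving intermediate growth in amoebae. If neither check finds a fault, I'd try another clone or construct.

Should the group want claims about secretion or membrane damage, I'll measure those directly. For growth in this host, I'll hand over a clone that reproducibly beats the parent and gets close to wild type.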